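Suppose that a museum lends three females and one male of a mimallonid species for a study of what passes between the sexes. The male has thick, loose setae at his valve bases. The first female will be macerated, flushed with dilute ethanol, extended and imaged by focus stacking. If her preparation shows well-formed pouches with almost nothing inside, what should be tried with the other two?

The method asks unattached material to stay put through steps designed to clear and open a specimen. Such steps do not distinguish dirt from evidence, and what they carry off appears to have been missing all along. In leaf cells, the detergent treatment that admits antibodies can wash away the very protein complex being sought, probably because fixation has not secured it.

Flushing and extension pose that risk here, by physical force. Well-formed pouches show only that the attached cuticle survived. Repeating the routine could use up both females and wrongly suggest that little is transferred.

Change the order of work, because extension alone can expel most of the setae that these pouches hold. The precaution rests on slender evidence, but costs little. Move the next macerated abdomen gently into clean water, using tools that have not touched the male. Before brushing or flushing, take publishable dorsal and ventral images of the retracted terminalia, noting each pouch's fullness. Stroke the soft segments slowly rearward, collect the left and right contents separately, and repeat the images. Compare recovered setae with those of both sexes, and search the pouch walls for sockets that would suggest they grew there.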